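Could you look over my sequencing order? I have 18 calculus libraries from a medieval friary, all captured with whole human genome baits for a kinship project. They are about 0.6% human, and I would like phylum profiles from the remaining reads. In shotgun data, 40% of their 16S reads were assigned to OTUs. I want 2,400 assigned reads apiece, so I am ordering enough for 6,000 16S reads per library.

Aim for 12,000 instead. Capture can halve OTU assignment even with human content that low, an undiminished 16S share, and longer human fragments. Your present order would give about 6,000 × 0.40 × 0.5 = 1,200 assigned reads.

The 0.5 is provisional, so first run a few captured libraries through your shotgun pipeline and divide each assignment rate by its pre-capture value. Use that ratio in the order, provided duplication leaves room for deeper sequencing. At matched assigned depth, your phylum profiles should resemble the shotgun ones.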